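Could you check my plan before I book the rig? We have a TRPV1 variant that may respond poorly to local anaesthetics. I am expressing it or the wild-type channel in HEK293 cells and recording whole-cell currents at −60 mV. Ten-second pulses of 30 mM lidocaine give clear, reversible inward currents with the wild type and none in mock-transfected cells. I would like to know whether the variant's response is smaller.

Most people would keep 30 mM and compare current densities, and that is right here. This concentration misleads when the readout is CGRP release from mouse sciatic nerve, because channel-independent secretion erases genotype differences that are clear at 10 mM. You are measuring membrane current, and your mock-transfected cells show that it requires the channel.

Apply one identical pulse per cell, subtract the holding current from the peak, and divide by cell capacitance. Record both constructs on the same days and compare them with a Mann–Whitney test.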